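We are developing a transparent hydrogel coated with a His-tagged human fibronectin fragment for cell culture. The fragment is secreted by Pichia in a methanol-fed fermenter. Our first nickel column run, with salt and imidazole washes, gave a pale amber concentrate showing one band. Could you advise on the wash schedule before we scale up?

Try adding 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO) in column buffer after the imidazole wash, followed by 30 detergent-free volumes before eluting. The amber tint suggests protein-bound Pichia pigment, which escapes notice on gels and resists both salt and Triton X-100.

Since this treatment has a track record only with nanobodies, pilot it beside an untreated portion. At equal protein concentrations, look for complete loss of absorbance at 350–500 nm with recovery and cell attachment preserved. Quantify remaining LDAO before the fragment touches cells, because detergents damage membranes.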